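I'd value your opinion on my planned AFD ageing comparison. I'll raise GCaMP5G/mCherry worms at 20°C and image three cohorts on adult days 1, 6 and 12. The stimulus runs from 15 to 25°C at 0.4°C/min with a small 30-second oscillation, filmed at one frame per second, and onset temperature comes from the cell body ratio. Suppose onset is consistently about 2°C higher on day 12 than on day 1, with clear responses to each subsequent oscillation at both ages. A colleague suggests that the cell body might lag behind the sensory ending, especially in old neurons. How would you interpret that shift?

Your colleague's idea can be sized from the ramp. At 0.4°C per minute, a 2°C shift corresponds to five minutes, or about 300 frames and ten oscillations. Cell body imaging was established largely in young adults and does rely on the soma following the ending promptly, so it is fair to ask whether old neurons keep that property. But AFD signals spread electrically, and somatic calcium normally follows within seconds. Even an extra ten seconds would add only about 0.07°C. Slowing on the scale of minutes would also smear out a 30-second oscillation, whereas your old neurons respond clearly to each cycle.

The method also assumes that a response is about equally detectable at each age. Dimmer GCaMP or more autofluorescence could hide the first small responses and make onset look late. To explain your shift, though, about ten successive cycles would have to vanish into noise before clear responses appeared. AFD usually switches on fairly sharply, so that seems unlikely with the signals you describe. You can check it in the same recordings by looking for a stimulus-locked signal just below the scored onset.

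I would interpret the result as a real increase of about 2°C in AFD's response threshold by day 12, under your rearing and stimulus conditions, with somatic lag contributing negligibly. Day 6 will help show whether the change is gradual or late. The measurement does not by itself say whether the cause is altered transduction or altered adaptation of the temperature set point.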